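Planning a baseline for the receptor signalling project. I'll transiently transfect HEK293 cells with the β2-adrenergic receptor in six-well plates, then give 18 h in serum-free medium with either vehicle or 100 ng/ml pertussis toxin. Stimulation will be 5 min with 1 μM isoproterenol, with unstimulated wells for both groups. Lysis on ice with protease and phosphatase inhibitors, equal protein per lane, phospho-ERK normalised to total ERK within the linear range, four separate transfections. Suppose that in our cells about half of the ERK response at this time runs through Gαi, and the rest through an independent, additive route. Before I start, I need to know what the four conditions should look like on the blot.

Your comparison depends on pertussis toxin removing the Gαi route while sparing the other. Incomplete blockade would shrink the difference, but 100 ng/ml for 18 h is normally ample to ADP-ribosylate Gαi in HEK293 cells. General suppression of ERK would exaggerate it, but this treatment is usually well tolerated, and toxicity large enough to mimic a halving is unlikely. Both groups also share the same starvation.

The toxin could lower basal phospho-ERK by removing tonic Gαi activity, and that would not cancel if you divided each stimulated lane by its own small baseline. Your unstimulated wells cover this: subtract each group's basal phospho-ERK/total ERK ratio and compare the increases on the same blot.

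Expect faint phospho-ERK bands at 42 and 44 kDa in unstimulated vehicle cells, and similar or slightly fainter bands with toxin alone. Isoproterenol with vehicle should give the strongest doublet, while isoproterenol after toxin should give an intermediate one, with about half the increase over basal. For illustration, if both baselines are 1 and isoproterenol gives 9, toxin plus isoproterenol should give about 5. Total ERK should be even across all four lanes.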